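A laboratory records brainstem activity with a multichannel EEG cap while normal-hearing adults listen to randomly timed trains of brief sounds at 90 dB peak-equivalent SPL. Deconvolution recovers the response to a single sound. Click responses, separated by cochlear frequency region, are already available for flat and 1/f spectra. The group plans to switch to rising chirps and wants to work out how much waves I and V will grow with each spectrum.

The usual calculation shifts each region's click response by the chirp's timing and adds the results. It favors the 1/f, or pink, spectrum because low frequencies are the most dispersed. Its flaw is assuming that each region's response keeps its size.

Consider how a basal response probably arises. That place receives on-frequency drive A and, at high levels, off-frequency drive B from intense low frequencies. A click delivers them together, giving A + B in a simplified model. A chirp staggers them, giving A + cB, with c below one. The fractional change is therefore

−(1 − c) × B/(A + B).

Tilting the spectrum downward raises B relative to A, deepening the loss. Expect the highest band to lose little with white and about a third with pink, while the apex gains roughly 40% with either. Pink thus offers less benefit even for wave V, and little or none for the more basal wave I.

Because click data cannot supply c, measure the change.

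1. Equate each click and chirp in magnitude spectrum and energy, compensating a delay of 4.54 × f^(−0.436) ms, with f in kHz.
2. Record both in quiet and in spectrally matched noise highpassed at 0.5, 1, 2, 4 and 8 kHz. Subtract successive deconvolved responses to isolate bands.
3. Align each band's pair and integrate absolute amplitude over about 2–5 ms for wave I and 5–9 ms for wave V, adjusted to your latencies.
4. Compute 100 × (chirp − click)/click and bootstrap over participants. Negative values contradict pure realignment. Confirm that the bands explain the broadband change.
5. Retune for wave I only if the I–V interval falls steadily with frequency and alignment on average wave-I latencies outperforms wave-V alignment. Test individual alignments on held-out trials.

The mechanism is inferred and the sizes are provisional. Repeat the measurement for softer sounds or impaired ears.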